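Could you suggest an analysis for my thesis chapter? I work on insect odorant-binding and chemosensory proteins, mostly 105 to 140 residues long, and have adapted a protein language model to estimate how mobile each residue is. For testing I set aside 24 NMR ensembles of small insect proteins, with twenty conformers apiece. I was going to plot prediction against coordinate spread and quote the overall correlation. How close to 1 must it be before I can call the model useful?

No single correlation will settle that. Your model will earn a positive value merely by telling helices from the loops between them, because loops generally spread more. It needs to do better than secondary structure prediction alone, and I would organize the chapter around that contest.

Prepare the measurements by aligning conformers over every ten-residue stretch. Give each residue the average of its RMSDs from all stretches that include it. This keeps rigid-body movement out of the profile.

Next, create the opponent. Submit the sequences to PSIPRED and replace helix, strand and coil with 1, 2 and 3, respectively. Leave the deposited assignments alone, as your model never sees them. Add a disorder predictor and DynaMine for context, converting the latter's order parameters to 1−S².

Keep the proteins separate when scoring. Rank both profiles, give ties their mean rank, and calculate Pearson's correlation on those ranks to obtain Spearman's ρ.

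Now form the 24 differences ρ(model) − ρ(opponent). Present their median and a Wilcoxon signed-rank test beside each method's median ρ. If they are not significantly positive, you have not shown skill beyond locating loops, although a set this small can miss a modest gain. Should you add partial correlations, include secondary structure among the covariates. Disorder and terminal distance are insufficient.

As for approaching 1, expect even a simulation given the structure to reach only about 0.7. That guide rests on limited evidence, so check it by scoring CABSflex runs started from one conformer per protein. Count the shares reaching 0.6 (very good) and 0.7 (excellent).

Your protein families contain disulfides, so examine those, and any bound cofactors, when a score is strongly negative. Plot methods against each other too, since complementary ones may merit a cross-validated combination. Limit your conclusion to ranking ensemble variability, which also reflects sparse restraints. Amplitudes and timescales require measurements such as relaxation.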